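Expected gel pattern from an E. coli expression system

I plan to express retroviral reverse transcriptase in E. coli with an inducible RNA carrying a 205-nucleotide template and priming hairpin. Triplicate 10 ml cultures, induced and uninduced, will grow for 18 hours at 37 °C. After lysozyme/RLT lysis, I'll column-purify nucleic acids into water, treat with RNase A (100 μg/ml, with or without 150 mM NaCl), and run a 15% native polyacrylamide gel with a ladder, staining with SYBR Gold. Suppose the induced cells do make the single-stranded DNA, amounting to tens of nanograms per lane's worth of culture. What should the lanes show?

Reverse transcriptase extends the priming hairpin while its RNase H activity removes the copied template, leaving single-stranded DNA joined to an RNA primer. RNase A spares DNA. In low salt it attacks even paired RNA, while added salt gives structured RNA some protection.

SYBR Gold stains RNA too, so could the induced transcript mimic the product? It would have to survive nearly intact, which is very unlikely at 100 μg/ml RNase A. Even with salt, cuts in loops and unpaired stretches leave short pieces that run well ahead of a 205-nucleotide strand.

The induced lanes should therefore show a clear band in all three replicates, since tens of nanograms is well above the stain's detection limit. Without salt, this will be essentially bare DNA. With salt, it may run slightly slower or broader because some primer RNA remains attached. Folded single strands migrate differently from duplexes on native gels, so it need not align with 205 bp. Uninduced lanes should show no band, or a faint one from leakage. All samples may show genomic DNA near the wells and RNA fragments near the front.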